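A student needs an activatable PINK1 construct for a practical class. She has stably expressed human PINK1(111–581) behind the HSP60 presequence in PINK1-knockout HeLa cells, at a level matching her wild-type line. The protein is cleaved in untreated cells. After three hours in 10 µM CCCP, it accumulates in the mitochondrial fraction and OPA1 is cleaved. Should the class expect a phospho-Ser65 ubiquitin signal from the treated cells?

**1. Check the targeting route first. When would accumulation mislead?**

A direct outer membrane anchor can yield abundant PINK1 without detectable phosphorylation, probably because it bypasses the TOM import complex. Trimming past Ile111 also prevents activation.

**2. Does either problem apply here?**

Neither applies. The HSP60 presequence delivers this fusion through TOM, and the helix beginning at Ile111 is intact.

**3. How should she proceed?**

She should expect CCCP-induced phospho-ubiquitin and blot as usual. Retargeting results vary between laboratories, so she should check against her routine wild-type and kinase-inactive lanes.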